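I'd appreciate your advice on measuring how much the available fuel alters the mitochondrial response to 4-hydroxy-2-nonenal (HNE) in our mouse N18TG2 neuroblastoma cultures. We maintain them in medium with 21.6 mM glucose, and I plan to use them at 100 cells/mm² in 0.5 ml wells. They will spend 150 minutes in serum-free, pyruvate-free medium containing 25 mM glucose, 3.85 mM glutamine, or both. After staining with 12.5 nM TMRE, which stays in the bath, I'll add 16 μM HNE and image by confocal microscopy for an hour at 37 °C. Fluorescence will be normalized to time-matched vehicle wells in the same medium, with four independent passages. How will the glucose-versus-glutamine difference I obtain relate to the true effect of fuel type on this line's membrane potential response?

Your difference should be a fair estimate of how fuel type affects this line's response to HNE, as read by TMRE, within the scatter of four passages.

It is natural to wonder about 25 mM glucose, which is several times the level in blood. To inflate the difference, the excess would have to do something that an ordinary supply does not. Glucose use is already approaching its ceiling at physiological concentrations, and your cells are adapted to 21.6 mM, so 150 minutes at 25 mM is hardly a change. Omitting it lowers osmolarity by roughly 8%, which cells should accommodate well before imaging. The main contrast is therefore whether glucose is available at all, as you intend.

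Matched density and volume give each group the same HNE dose per cell, and vehicle wells in each medium account for drift caused by the fuel alone. The combined medium will help you interpret the difference: if it resembles glucose alone, glucose availability drives the response, and if it resembles glutamine alone, glutamine does.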